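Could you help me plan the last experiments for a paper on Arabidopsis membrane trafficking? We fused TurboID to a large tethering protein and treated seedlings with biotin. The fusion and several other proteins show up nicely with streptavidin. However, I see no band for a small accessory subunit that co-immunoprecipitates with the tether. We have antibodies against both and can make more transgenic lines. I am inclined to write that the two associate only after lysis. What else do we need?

Hold that sentence until you have put TurboID on the accessory subunit. Your interpretation assumes that the subunit would be labeled if it were close. In practice, signal ≈ amount near the ligase × proximity factor × ability to accept biotin, and a low final term can hide an immediate neighbor. I cannot tell whether this applies to your protein, and behavior in other species or with other ligases may not carry over. Here is how to find out.

First, check whether either protein has ever been labeled well by a nearby ligase. Your tether evidently accepts biotin. If the subunit does too, poor acceptance becomes an unlikely explanation.

Second, treat seedlings expressing TurboID alone in the same compartment identically. They will reveal nonspecific labeling and the plant's naturally biotinylated proteins.

Third, load your extract across a wide well, transfer it, and divide the membrane into strips. Probe separate strips with streptavidin and each antibody, then reassemble them. This distinguishes a subunit that is missing from the extract from one that is present without detectable biotin.

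Fourth, make the subunit fusion and repeat those blots. Use the same swap for any partner concealed by the tether fusion's band.

Fifth, assess the new line by its localization and its labeling of other proteins. Please do not discard it for a weak fusion band, since a poor substrate can remain faint with an active enzyme attached. If nothing rises above background, check expression, enzyme activity and biotin uptake.

Finally, compare the two lines. Strong, specific labeling of the tether would support proximity in living seedlings despite your first blot. If the subunit fusion and the native subunit both stay faint in that line, the subunit is probably a poor substrate. If the fusion labels itself well, consider the original tag position and the subunit's abundance. If neither protein labels the other, report the test as inconclusive.

Whichever outcome you get, avoid translating intensity into distance, affinity or direct binding.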